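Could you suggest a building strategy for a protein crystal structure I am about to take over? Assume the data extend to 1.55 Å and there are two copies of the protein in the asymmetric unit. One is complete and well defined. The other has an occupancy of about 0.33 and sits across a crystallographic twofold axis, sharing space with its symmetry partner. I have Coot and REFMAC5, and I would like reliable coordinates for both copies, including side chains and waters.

The telling detail is that an entire molecule at one-third occupancy shares space with its partner. Any map in your present cell shows two weak images superimposed, so ordinary fitting risks putting atoms into the wrong molecule's density. Your resolution and your well-defined copy make this a case for building in a cell three times as long.

Begin by ruling out twinning, misassigned symmetry and weak superlattice reflections missed in processing. Then you could organize the work like this.

1. Find an axis whose tripling permits packing without collisions. I will call it b. Keep your space group provided its operators still hold.
2. Place the good chain at its original position and at one and two old b translations. Put the weak chain in only once. Set every occupancy to 1.
3. Convert the indices to (h, 3k, l). Completeness will drop to a third.
4. Extend the free-R flags to every possible reflection, leaving your current flags unchanged. REFMAC5 will then supply model-calculated values for the unmeasured two-thirds, and that is what pulls the two images apart.
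5. Edit the weak chain and one good chain, recreate the translated copies, and refine under noncrystallographic symmetry restraints. Repeat as needed.
6. Validate rotamers and geometry rigorously each time, since the filled terms contribute nothing from the experiment. The difference map keeps the old repeat, so allocate each peak by its contacts and chemical sense.
7. Restore the original cell, remove the extra copies, and give the weak chain and its waters occupancy 0.33, with the good chain at 1. Run one refinement against the original reflections.

If unbuilt regions stay legible and wrong residues stand out in the enlarged cell, you will save a good deal of effort. Build there, but accept the coordinates only on the strength of R-free and difference density after step 7.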